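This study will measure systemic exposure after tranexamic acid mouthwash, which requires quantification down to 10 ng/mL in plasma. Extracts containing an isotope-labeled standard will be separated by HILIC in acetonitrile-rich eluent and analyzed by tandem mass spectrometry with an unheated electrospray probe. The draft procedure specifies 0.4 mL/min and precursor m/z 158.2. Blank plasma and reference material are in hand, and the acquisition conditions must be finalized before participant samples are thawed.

**Precursor selection.** We will acquire on-column full scans at several LC and nebulizing gas flows, recording absolute intensities of m/z 158.2 and its acetonitrile adduct, 199.3. Raising either flow can transfer nearly all signal to the adduct. Tuning on 158.2 alone could therefore suggest poor ionization while total signal is actually increasing.

If the adduct remains dominant under strong drying, it will become our preferred precursor, potentially lowering the quantification limit severalfold. We will not rely on declustering, which may fail, or on substantially reducing acetonitrile, which sacrifices retention.

**Acquisition.** Starting conditions will be 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and a 280 °C desolvation line. With settings locked, we will quantify 199.3 → 95.1 by area ratio to the labeled standard's adduct and confirm with 199.3 → 123.2.

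**Acceptance.** Because support across instruments is limited, we will compare slopes, matrix factors and sample concentrations wherever both precursors are measurable, retaining 158.2 if it performs better. Calibration must reach 10 ng/mL, with accuracy within ±20% and CV no greater than 20% there.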